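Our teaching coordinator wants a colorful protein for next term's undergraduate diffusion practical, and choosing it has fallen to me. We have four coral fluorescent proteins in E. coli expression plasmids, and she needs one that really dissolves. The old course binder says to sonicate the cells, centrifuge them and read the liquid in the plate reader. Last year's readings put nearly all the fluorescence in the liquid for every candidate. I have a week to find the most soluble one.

Those readings only show that the proteins are extractable by sonication. A fluorescent protein can glow while clumped, and the probe can move clumps into the supernatant, probably as fragments too small to sediment. The essential change is to extract with mild detergent and leave the sonicator off.

1. I'll grow replicate cultures with matched temperature, maturation time and freezing history, including soluble mEGFP, an empty vector and, if available, a known aggregator.
2. I'll weigh the pellets, add 4 mL of B-PER per gram of wet cells and vortex gently until uniform, avoiding bubbles.
3. The tubes will rock for 15 minutes at room temperature. If any are too viscous, all get nuclease.
4. After saving some total lysate, I'll spin the rest at more than 20,000 × g for 10 minutes.
5. I'll collect each supernatant and resuspend its pellet to the same volume in B-PER.
6. I'll read supernatant (S) and pellet (P) fluorescence at dilutions in the linear range, subtracting the empty-vector background. The score is S/(S + P), and S + P should roughly equal the total.

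Intact cells also leave a glowing pellet, so poor mEGFP extraction means every sample needs better lysis, perhaps a freeze-thaw cycle. Gaps smaller than the replicate variation count as ties. I'll run the fractions on SDS-PAGE to catch dark, misfolded protein.

The preference for detergent rests on practitioners' experience, the size of the bias is unknown, and findings differ among labs. I'll therefore divide a few cultures between the two treatments. If mEGFP extracts fully with both but a candidate needs sonication, I'll suspect aggregation.

Even good extraction doesn't prove a monomer, so finalists get size-exclusion chromatography, ideally with light scattering. Any later use as a tag would also call for the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells.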